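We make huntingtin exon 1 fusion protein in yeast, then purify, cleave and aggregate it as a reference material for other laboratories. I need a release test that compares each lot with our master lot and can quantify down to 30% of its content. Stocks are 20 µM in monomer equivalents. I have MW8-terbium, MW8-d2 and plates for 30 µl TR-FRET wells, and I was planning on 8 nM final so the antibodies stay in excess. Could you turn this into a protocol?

The most important change is to raise the sample to about 500 nM final. MW8/MW8 TR-FRET needs roughly 40 nM aggregate and works over about two log units, so at 8 nM good and bad lots would probably both resemble buffer. A likely reason is that two antibodies must bind close together and be seen against unbound label. Monomer equivalents may also greatly overstate the accessible epitopes.

1. Prepare antibody mix at the right strength. A 6 µl well takes 1 ng MW8-terbium and 10 ng MW8-d2, so yours needs 5 ng and 50 ng, delivered in 15 µl.
2. Resuspend the stock and dilute it twentyfold in buffer containing albumin and Tween-20. Add 15 µl to the mix, giving 500 nM. After one hour at room temperature, read at 665 and 615 nm and take the ratio.
3. Establish the range before fixing the protocol. The evidence for the 40 nM limit is narrow, and your material may differ. Run the master lot in twofold steps from 2.56 µM to 20 nM final, alongside replicate blanks. Your limit is the concentration giving the blank mean plus three standard deviations.
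4. Pick a concentration high in the proportional region. Use more sample if the signal is near blank, and suspect a hook effect if dilution increases it.
5. Check your weakest acceptable measurement. Thirty percent of 500 nM is 150 nM, which must be several times your measured limit.
6. Test uncleaved fusion protein and cleaved Q16 for specificity. Keep MW8/MW8, since 4C9/4C9 also responds to these controls.
7. Read each lot against the master curve on the same plate.

If you cannot spare that much material, use washed electrochemiluminescence, where the same pair reaches picomolar levels. Dilute well for that format, because unaggregated protein starts to register at about 1–20 nM.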